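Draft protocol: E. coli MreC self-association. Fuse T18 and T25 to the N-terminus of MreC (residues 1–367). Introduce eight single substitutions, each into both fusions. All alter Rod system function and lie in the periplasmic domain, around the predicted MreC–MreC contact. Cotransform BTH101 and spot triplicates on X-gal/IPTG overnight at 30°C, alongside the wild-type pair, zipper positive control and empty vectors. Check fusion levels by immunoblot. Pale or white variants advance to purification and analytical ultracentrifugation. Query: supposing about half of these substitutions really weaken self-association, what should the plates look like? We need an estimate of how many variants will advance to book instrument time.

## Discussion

The simple estimate is four pale variants, but that requires colony colour to track affinity at this particular contact. The geometry is fine, since MreC's N-terminus is cytoplasmic and the cyclase fragments can meet there. Putting each substitution in both partners helps, and the immunoblot will catch unstable fusions.

What would still hold a weakened pair together, though? Full-length MreC retains its transmembrane helix, its coiled coil and the rest of its periplasmic domain, so one substitution leaves other contacts intact. Both fusions are expressed from multicopy plasmids and confined to the membrane, making their effective concentration high. BTH101 also supplies native MreC and partners such as MreD, PBP2 and RodZ, which could keep the fusions close. A change large enough to disturb Rod function could therefore leave cyclase complementation almost untouched.

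The readout compresses differences further. Once there is enough cAMP, reporter expression levels off, and blue product accumulates overnight. Your zipper and empty vectors establish the extremes without showing that a moderate affinity loss is visible.

So even if four substitutions truly weaken association, I'd expect all or nearly all eight to look about as blue as wild type. My estimate is that zero or one would advance under your rule, with zero the likeliest. I'm fairly sure of the undercount, though less so of the exact number, and blue spots wouldn't establish that the contact is intact.

I would drop colour as the gate and book ultracentrifugation for wild type plus all eight, using the soluble periplasmic domain across a concentration series. Run wild type first to find a range where its association is measurable and weakening would show.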